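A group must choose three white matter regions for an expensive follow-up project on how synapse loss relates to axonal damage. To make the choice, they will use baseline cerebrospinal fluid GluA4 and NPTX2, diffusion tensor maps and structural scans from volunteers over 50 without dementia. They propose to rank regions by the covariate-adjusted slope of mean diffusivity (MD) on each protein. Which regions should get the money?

A quick ranking could favor regions whose slopes cannot be distinguished from ventricular enlargement. Most of these associations lose significance after ventricular adjustment in this age group, although GluA4's medial temporal and cerebellar peduncle associations survive. Anisotropy masks and standard covariates give no warning.

To see how ranks can shift, let V be the standardized residual of ventricular volume regressed on intracranial volume. Given the covariates, suppose V changes by k per unit of protein, and regional MD changes by c per unit of V at fixed protein. Substitution gives:

ordinary slope = V-adjusted slope + c × k.

Because c can differ between regions, the ordering can change.

Fit each region with and without V in the same volunteers, and list both slopes with confidence intervals. Where the ordinary slope is clear, calculate attenuation, 1 − adjusted/ordinary.

Shrinkage might reflect either a fluid artifact or real degeneration, so it does not disqualify a region biologically. Show both rankings, and if the project needs associations that remain beyond ventricular size, fund regions whose adjusted intervals exclude zero.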